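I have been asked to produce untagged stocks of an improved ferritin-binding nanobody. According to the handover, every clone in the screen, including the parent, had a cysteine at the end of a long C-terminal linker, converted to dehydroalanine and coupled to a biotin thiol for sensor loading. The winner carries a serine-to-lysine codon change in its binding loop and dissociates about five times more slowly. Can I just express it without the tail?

I would worry if the improved loop residue had itself been made from dehydroalanine. Thiol addition leaves a D/L mixture, and an encoded lookalike might then miss the gain. Here, though, the lysine came from the ribosome in the first place. The chemistry was confined to a distant tether that the parent shared, so it does not explain the difference between them. I will remove the tail from the gene, keep the lysine, purify as usual and run our standard mass and binding checks on the stock.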